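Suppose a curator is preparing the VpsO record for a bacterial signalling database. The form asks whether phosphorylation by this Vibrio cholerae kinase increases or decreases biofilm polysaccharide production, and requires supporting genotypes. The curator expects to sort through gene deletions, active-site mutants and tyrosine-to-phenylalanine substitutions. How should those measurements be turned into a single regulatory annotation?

Each output measurement comes from cells with some amount of VpsO, a particular set of residues, and a phosphorylation level set by the kinase and its phosphatase. A mutation can alter several of these at once. The method follows from asking what each mutation changes.

1. Deletion removes both phosphorylation and the protein. Output nearly disappears, showing that VpsO is needed but leaving the effect of phosphorylation undetermined.

2. Phenylalanine removes a phosphorylation site and changes the residue. On a logarithmic scale, write: observed change = effect of losing phosphate + additional effect of the substitution. The total reliably gives the sign of the first term only if the second is small.

3. That condition fails in at least one strain. A particular four-site tail mutant lowers output roughly 25-fold, while dead kinase with its tail intact raises it. Whatever the cause, the substitution cannot simply be equated with absent phosphorylation.

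4. The residues must therefore stay fixed. Compare the parent with a Walker A lysine-to-alanine kinase to reduce phosphorylation, and with a phosphatase deletion or catalytic cysteine-to-serine mutant to increase it. Output rises in the first case and falls in the second.

5. The phosphatase might have unrelated effects, so combine its deletion with the dead kinase. The dead kinase overrides the colony defect, tying that defect to kinase activity.

6. These mutations also change VpsO abundance, so require a protein blot. Require loss of phosphotyrosine in the double mutant too, since the parent's signal can be undetectable. Prefer direct polysaccharide assays, because colonies can mask increases and competition can mask decreases.

7. None of these comparisons isolates one tyrosine, so the conclusion belongs to phosphorylation overall.

The curator should enter "decreases polysaccharide production" for the strain concerned, cite the dead kinase, phosphatase mutant and double mutant, and file the phenylalanine results as substitution phenotypes.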